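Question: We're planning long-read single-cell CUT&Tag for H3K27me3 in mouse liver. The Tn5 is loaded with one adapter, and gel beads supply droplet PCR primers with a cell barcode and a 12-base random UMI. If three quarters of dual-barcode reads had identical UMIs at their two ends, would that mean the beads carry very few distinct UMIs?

Best answer: That inference treats the ends as separate random draws, although they sit on a strand that can pair with itself. Wherever one label can be copied from another, agreement says little about the size of the pool. Your adapter sequences can anneal within a strand, and the bare 3′ end probably extends over the tag at the 5′ end. You would therefore badly underestimate diversity and might throw out good beads.

A matching majority is expected from this chemistry, and three quarters is close to the roughly 80% typical of the one platform characterised. To judge the beads, compare UMIs between different fragments from the same cell. They should be varied, and shuffled pairs should seldom agree. If so, and the inserts align once, retain the matched reads as normal products and use their duplicate tags to fix base-calling errors.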